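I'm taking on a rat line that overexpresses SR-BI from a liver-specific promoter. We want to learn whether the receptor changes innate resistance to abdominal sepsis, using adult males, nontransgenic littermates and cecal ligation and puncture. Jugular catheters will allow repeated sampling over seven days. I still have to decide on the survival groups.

The promoter confines the receptor, but the receptor works on blood that every organ shares. Faster removal in one place can leave too little for stockpiling in another.

In mice, this manipulation can leave adrenal lipid stores nearly empty and dampen the corticosterone surge in sepsis, probably by redirecting HDL cholesterol. For rats that's only a suspicion, but if it holds, I'd misread a hormone shortage as poor innate resistance.

I'll stain resting adrenals with Oil Red O and compare septic corticosterone across genotypes, since a rise from baseline alone won't establish adequacy. Survival needs four groups, with each genotype receiving either vehicle or methylprednisolone plus fludrocortisone from surgery onward. I'll have to pilot the doses for rats. My test of rescue will be steroid versus vehicle within a genotype, because harm to the littermates could also bring the curves together.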